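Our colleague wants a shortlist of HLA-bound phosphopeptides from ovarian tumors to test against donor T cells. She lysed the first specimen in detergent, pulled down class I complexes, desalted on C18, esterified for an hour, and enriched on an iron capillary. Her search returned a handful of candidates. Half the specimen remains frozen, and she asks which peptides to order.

Before ordering, process the remainder, because this shortlist may be incomplete. C18 can discard hydrophilic candidates and carry along detergents and polymers that suppress others. Lyse with 100 U/mL Benzonase plus 2 mM MgCl₂ to keep DNA from clogging the capillary. Substitute a hydrophilic interaction (HILIC) tip of polyhydroxyethyl aspartamide, loading and washing in 90% acetonitrile/20 mM ammonium formate (pH 3) and eluting in 50% acetonitrile/0.2% acetic acid. Shorten esterification to two 15-minute rounds to limit side products. Then enrich again and rank the candidates.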